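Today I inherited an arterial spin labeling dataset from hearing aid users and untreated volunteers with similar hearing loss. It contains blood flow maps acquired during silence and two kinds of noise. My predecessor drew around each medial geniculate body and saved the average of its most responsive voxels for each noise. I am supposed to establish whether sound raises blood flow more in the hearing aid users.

With so few voxels, the border could decide my answer, and I cannot assume it affects both groups equally. The evidence is slim and comes from BOLD imaging, so I will check directly.

I need blinded drawings and an atlas mask. Within each, I will take the top 10% per noise, then one fixed set from an omnibus F-test. Changing only the outline comes first. I will compare group differences and confidence intervals, and test drawn-minus-atlas values between groups. Unless direction and rough size persist, my conclusion is method-dependent.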